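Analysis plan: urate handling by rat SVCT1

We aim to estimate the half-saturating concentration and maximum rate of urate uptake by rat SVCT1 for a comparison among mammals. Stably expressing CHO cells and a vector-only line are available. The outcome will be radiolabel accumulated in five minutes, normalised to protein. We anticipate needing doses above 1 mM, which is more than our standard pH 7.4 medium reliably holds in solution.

The buffer will be chosen by a pilot. Restricting the work to neutral medium could leave saturation unmeasurable, whereas pH 10 dissolves enough urate. Human and mouse SVCT1 in HEK293 cells retain tracer activity at that pH for five minutes, but the rat protein in CHO cells may not.

The pilot will measure vector-corrected uptake of 10 µM urate at pH 7.4 and pH 10 with equal sodium. Passing requires similar rates, no pH drift and continued dye exclusion by the cells.

After a pass, we will use Krebs–Ringer containing 20 mM CAPS at pH 10, with urate concentrations (S) up to 1.5 mM. We will establish that accumulation is proportional to time, then fit net rates to v = Vmax × S/(Km + S). Estimates will carry confidence intervals and be tabulated under pH 10, since agreement at tracer level does not establish an unchanged Km.

After a failure, we will work at pH 7.4 and report clearance (v/S) across the soluble doses.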